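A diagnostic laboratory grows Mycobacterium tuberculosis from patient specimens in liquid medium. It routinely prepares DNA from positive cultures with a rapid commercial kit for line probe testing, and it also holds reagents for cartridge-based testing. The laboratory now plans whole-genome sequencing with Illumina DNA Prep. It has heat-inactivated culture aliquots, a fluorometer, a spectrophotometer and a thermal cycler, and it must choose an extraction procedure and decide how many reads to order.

Question 1: Must the laboratory adopt CTAB extraction?

Answer: It need not. The line probe kit GenoLyse uses alkali, so one might expect denatured DNA that cannot be tagmented. In practice, its purified extracts can give mapping and depth comparable to CTAB, which takes over eight hours. Why enough usable DNA remains is unknown. A laboratory that owns the kit should pilot it first, while one starting afresh could consider InstaGene with mechanical homogenisation.

Question 2: How should the DNA be prepared?

Answer: Wash the inactivated cells in saline and treat them with DNase to reduce foreign DNA. Follow the GenoLyse instructions, lengthening the 95°C step to ten minutes. Spin for ten minutes at 21,000 × g. To 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Chill at −20°C for one hour and spin at 4°C for ten minutes. Wash the pellet with 70% ethanol, dry it and take it up in 20 µL of water. Finish with an equal volume of AMPure XP beads before library preparation.

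Question 3: How should success be judged and the run planned?

Answer: Judge each reagent by performance. Xpert sample buffer can give high yields yet no usable library, while extracts with poor A260/230 ratios often sequence well after beads. Screen with a mycobacterial PCR of roughly 600 bp, which flags the Xpert failure but does not guarantee a library. Then look for libraries of a few ng/µL or more, fragments around 500 to 600 bp, and mapping near four-fifths.

Mean depth cannot exceed reads × read length × mapped fraction ÷ 4.4 million. Budget for a median a little above 20× per million 150-base reads, and adjust after the pilot.

The evidence is slim, so validate on individual cultures, including low-yield ones. Direct sputum, crude lysates, other library kits and long reads need their own validation.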